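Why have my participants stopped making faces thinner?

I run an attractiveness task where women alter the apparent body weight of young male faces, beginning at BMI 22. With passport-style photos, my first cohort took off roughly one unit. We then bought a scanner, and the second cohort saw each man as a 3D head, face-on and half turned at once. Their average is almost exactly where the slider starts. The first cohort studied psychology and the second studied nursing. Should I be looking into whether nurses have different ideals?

Look at the display first. Two-view 3D heads tend to be set about one and a half BMI units heavier than frontal photos of the same men, which is enough to account for your whole change. Swapping one similar group of raters for another usually does very little. Since your cohort and format changed together, these data cannot isolate an effect of studying nursing.

Have one group adjust both versions, with block order randomized. For each woman, subtract her mean photo setting from her mean 3D setting, then average those differences and calculate a confidence interval. Also test each version against 22 by itself, because a combined mean could suggest general slimming that comes only from the photos.

Before calling 22 their ideal, remember that indifferent responses also average to the middle of a centred slider. Plot the individual trials, confirm that the weight change is visible, or shift the range and see whether people still choose 22.

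The evidence for this gap covers only a few young white male faces, and nobody knows which display better reflects real-life preferences.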